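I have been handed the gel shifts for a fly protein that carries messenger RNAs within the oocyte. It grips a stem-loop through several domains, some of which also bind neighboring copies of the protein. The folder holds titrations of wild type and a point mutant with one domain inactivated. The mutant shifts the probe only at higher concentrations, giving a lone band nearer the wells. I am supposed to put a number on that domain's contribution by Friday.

Why would a weaker binder of unchanged mass run slower? Charge or shape might explain it, but the mutation could also promote multimers. I cannot assume that lone band is 1:1.

I'll size both proteins' complexes by gel filtration at three or more concentrations spanning their transitions. Climbing mass would suggest multimerization. If the sizes hold steady and stoichiometries match, I can use ΔΔG = RT ln[Kd(mutant)/Kd(wild type)]. Otherwise, that number would include changed assembly, so Friday's report gets apparent Kd values with sizes.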